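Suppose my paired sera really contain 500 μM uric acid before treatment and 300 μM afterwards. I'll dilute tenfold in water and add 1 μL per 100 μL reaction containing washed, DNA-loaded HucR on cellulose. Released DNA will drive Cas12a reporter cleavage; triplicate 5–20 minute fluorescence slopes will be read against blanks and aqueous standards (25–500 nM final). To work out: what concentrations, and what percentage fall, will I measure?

I should measure about 500 nM before treatment and 300 nM afterwards in the reactions. These convert back to roughly 500 and 300 μM in serum, a fall of about 40%.

The tenfold dilution in water gives 50 and 30 μM. Adding 1 μL per 100 μL reaction dilutes these another hundredfold, making the overall factor 1,000. The fall is 200 divided by 500, whichever units I use.

The standards are aqueous, so could the serum itself shift the readings? Serum contains nucleases and abundant protein, but it makes up only 0.1% of each reaction. That leaves roughly 0.07 mg/mL protein and a negligible addition of salt, with nucleases likewise diluted a thousandfold. Using slopes also removes any constant background fluorescence. Appreciable interference is unlikely over this short read, and urate is only weakly protein-bound, so it should be available to HucR much as it is in the standards.

I'll convert each blank-corrected slope through the standard curve before calculating the percentage, because DNA release need not be proportional to urate and the raw slopes may not fall by exactly 40%. The pretreatment sample sits at the top standard, so ordinary scatter may put a replicate just above it. If so, I can rerun the pair at a twentyfold initial dilution, expecting 250 and 150 nM and the same 40% fall.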